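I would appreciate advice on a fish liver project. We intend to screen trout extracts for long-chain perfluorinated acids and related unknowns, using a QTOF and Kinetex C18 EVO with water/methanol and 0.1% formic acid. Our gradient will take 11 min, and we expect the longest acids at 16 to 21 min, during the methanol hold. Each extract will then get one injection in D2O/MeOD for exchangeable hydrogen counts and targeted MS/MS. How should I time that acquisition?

Don't commit those single injections to the 16 to 21 min region. On this column, long-chain perfluorinated acids in standards and river extract can shift out of the hold to near the gradient's end in D2O/MeOD, sharpening and arriving up to about 10 min early. That behavior has yet to be established for liver, so use it as your starting expectation and verify it.

Compare both eluents using dodecylbenzenesulfonate, a late neutral and one of your longest acids. Collect unscheduled full scans through a generous hold, and view each predicted mass across the full run.

If the surfactants move up, try targeting and pairing all late compounds from 9 min to past 21 min, with most attention on 11 to 14 min. Refine this tentative range against the standards.

Test it on a spiked, pooled liver extract before using individual samples. The acids keep their usual negative-ion masses, so follow the series at intervals of 49.997. Then run the trout extracts with windows covering the positions you find, leaving full scan on.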